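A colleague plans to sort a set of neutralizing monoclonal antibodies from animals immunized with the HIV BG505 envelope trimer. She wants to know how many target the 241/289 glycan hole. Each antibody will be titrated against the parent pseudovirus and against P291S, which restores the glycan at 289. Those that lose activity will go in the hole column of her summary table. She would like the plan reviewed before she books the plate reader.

Most people would begin just this way, by filling the hole and seeing which antibodies fail. However, P291S also abolishes neutralization by some guinea pig antibodies against the neighboring C3/V4 region, and her table would file those under the wrong epitope.

She should run the three knock-ins, S241N, P291S and T465N, as separate viruses beside the parent and mutants at 339, 363, 392, 357–360 and 396. Wells should be duplicated, and any mutant that markedly shifts a VRC01 control needs checking.

The assignment comes from reading these together. Hole antibodies tolerate most of the C3/V4 changes, so loss against S241N with activity retained against N339A and the 357–360 mutant supports the hole. That footprint needs confirming, because S241N also blocks some fusion-peptide antibodies. Tolerance of S241N with dependence on glycans 339 and 392 points to C3/V4. Losses at 357–360 or 396 also occur with C3/465 antibodies, and T465N by itself identifies no site.

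She should book time for the wider panel and add an "epitope unresolved" column for antibodies that fail against P291S alone.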